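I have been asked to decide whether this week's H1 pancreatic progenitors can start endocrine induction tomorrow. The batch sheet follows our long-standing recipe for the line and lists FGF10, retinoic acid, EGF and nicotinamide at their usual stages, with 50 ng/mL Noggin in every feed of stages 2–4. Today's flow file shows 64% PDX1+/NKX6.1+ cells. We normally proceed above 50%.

What I need to settle is whether 64% means what it appears to mean. That count can flatter a culture patterned without BMP inhibition, because the double-positive cells may also carry CDX2 and other intestinal genes, and then make very few beta-like cells. With such a culture I would co-stain for CDX2 and work out its share within the PDX1+/NKX6.1+ gate.

Looking back at the sheet, though, I see Noggin in every feed from stage 2 through stage 4. BMP signaling was inhibited across the whole window, which is the very treatment I would try if I found that problem. Nobody has shortened the course or swapped the compound, and the recipe is established for H1. I have no reason to hold the cells for another stain.

I will make my ordinary checks of singlets, viability and negative-control gates, then record a pass against our 50% threshold. Induction can start tomorrow, and I will measure C-peptide/NKX6.1 at the end as I do for every run.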